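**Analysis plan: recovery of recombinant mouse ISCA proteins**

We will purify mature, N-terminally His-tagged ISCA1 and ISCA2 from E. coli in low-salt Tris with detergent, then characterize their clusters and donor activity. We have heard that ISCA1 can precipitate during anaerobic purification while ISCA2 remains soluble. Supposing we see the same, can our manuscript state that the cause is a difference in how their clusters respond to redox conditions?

No. We can state that this ISCA1 can precipitate anaerobically, that it purifies in air with nearly one transferable [2Fe–2S] cluster per dimer, and that ISCA2 can be isolated anaerobically with its cluster. A differing redox response belongs in the discussion as a candidate only, since borderline solubility combined with changes in temperature, timing or concentration could produce the same outcome.

The analysis will proceed as follows.

1. **We will pair the preparations.** Each pellet will be halved for purification with and without air, using the same buffers, temperatures and schedule. An exclusively anaerobic design could leave us with no ISCA1 to analyze.
2. **We will assess spectra first.** UV-visible profiles will be compared, with Mössbauer or resonance Raman spectroscopy added for unclear cases. Air can alter a cluster's type or its cysteine ligands while the protein remains loaded, so recovery cannot be the first criterion.
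3. **We will quantify loading.** For air-purified ISCA1, we expect bands at 320 and 420 nm and a little under one iron and one sulfide per monomer. The literature on ISCA1 loading and transfer is divided between labs, so both will be measured on our batches.
4. **We will test donor activity.** Transfer will be assayed anaerobically regardless of the purification route, using apo-ferredoxin and, with DTT, apo-aconitase.
5. **We will verify any protein obtainable only in air.** Whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures will establish the cluster type before lysis. ISCA1 already carries [2Fe–2S] in aerobically grown E. coli, although mitochondria might supply it with another form.
6. **We will apply a fixed selection rule.** When both routes give protein, unlike spectra will select the anaerobic route, and like spectra will select the route recovering more soluble holoprotein.

The manuscript will justify each purification atmosphere by these measurements and report any precipitation without assigning it a cause.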